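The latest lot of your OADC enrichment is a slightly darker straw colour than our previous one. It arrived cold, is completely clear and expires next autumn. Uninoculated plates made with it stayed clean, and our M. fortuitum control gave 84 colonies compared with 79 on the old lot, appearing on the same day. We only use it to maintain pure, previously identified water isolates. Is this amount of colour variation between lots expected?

Yes, a slight difference in straw colour between OADC lots is normal. The colour comes mainly from the bovine albumin and catalase, which are biological materials and vary a little in shade from batch to batch.

Your checks also show that the lot is performing properly. Counts of 84 and 79 are well within ordinary plating variation, growth appeared on time, and the clear liquid and clean plates give no sign of contamination. You can go ahead and use it for your isolates without further testing.

Keep it at 2 to 8 °C away from light, and record your comparison against the lot number as its acceptance check.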